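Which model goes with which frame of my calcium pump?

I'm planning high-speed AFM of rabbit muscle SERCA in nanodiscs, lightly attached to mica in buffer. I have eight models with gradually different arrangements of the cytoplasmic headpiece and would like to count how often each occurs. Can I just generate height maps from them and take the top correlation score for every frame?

That is risky for a mobile particle, because successive scan lines catch it in different poses. In simulated images of another membrane complex, SecYAEG in nanodiscs, this costs static fitting over half its exact-state accuracy.

The remedy takes upwards of a month of computing, so find out whether SERCA needs it. Render a few hundred images of known state, with and without line-to-line jitter resembling your frames, and fit both sets. Keep your method if the distinctions you need survive.

With eight closely spaced models, you will probably see neighbors confused. In that case, simulate the headpiece transition, cluster it into states, and render clean images paired with noisy copies whose lines are individually shifted, tilted and rotated. Make those displacements span your real distortion, since performance deteriorates sharply far outside the training range. Train a vision-transformer autoencoder to classify and denoise together, weighting mean squared error 100 times relative to cross-entropy.

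Check it on held-out trajectories and on pumps held in two known states. Then count its labels on stage-subtracted, centered crops, and fit the assigned model to the denoised image only for orientation.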